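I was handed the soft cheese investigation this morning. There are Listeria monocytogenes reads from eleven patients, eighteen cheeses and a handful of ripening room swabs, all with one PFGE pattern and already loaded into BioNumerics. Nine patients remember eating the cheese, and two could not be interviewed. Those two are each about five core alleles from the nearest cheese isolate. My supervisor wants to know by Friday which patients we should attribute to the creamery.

I should assign patients by clade on a rooted neighbor-joining tree, then confirm across the whole genome. Five alleles sounds persuasive, but this lineage could live in other dairies too. An isolate from one of them could be nearer to our cheeses than some of our cheeses are to each other.

First I need context. I'll request more ripening room isolates so I can tell shared variants from individual ones. I also need unrelated PFGE matches from the freezer, and an outgroup of the same sequence type with a different pattern.

Next I'll run both assembly-based and assembly-free calling and take the summary calls, ignoring missing loci pairwise. Assembly-free core calls alone could mislead even neighbor joining, perhaps through uncalled loci. The boundary may rest on just a few genes.

Then comes the tree, rooted on that outgroup. Why not the familiar UPGMA dendrogram? It assumes equal rates, so a nearby stranger can join before a true member that has accumulated extra changes. Neighbor joining allows for that long branch. I won't decide from single linkage or a minimum spanning tree either.

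Patients inside the clade holding the creamery isolates and linked cases go on my provisional list, with distances attached.

Before Friday I'll run whole-genome MLST and SNPs. For the latter, I'll map to a close reference, closed if possible, remove variants occurring three or more within 1,000 bases, and build a bootstrapped maximum likelihood tree. Then I'll recount SNPs without the outgroup.

Support for this approach is thin and neighbor joining could fail, so I must see my unrelated controls land outside. For each excluded isolate, I'll list the variants separating it from every member. Any disagreement sends me to the reads, since indels, intergenic changes and tandem repeats get counted differently. The final attribution waits for purchase records and traceback, especially for those two patients.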